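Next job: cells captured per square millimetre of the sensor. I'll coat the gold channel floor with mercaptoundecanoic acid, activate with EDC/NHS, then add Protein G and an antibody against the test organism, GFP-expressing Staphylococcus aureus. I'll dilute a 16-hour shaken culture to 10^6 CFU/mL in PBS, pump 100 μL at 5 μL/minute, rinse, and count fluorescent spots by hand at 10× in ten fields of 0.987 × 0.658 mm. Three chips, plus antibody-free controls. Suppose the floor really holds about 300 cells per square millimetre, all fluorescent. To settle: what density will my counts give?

Each field covers about 0.65 mm², so one spot per cell would give about 195 spots per field, returning 300 per mm². But S. aureus grows in pairs and grape-like clusters, which largely survive shaking and dilution in PBS. At 10×, touching cells about 1 μm across will mostly merge into one spot. If spots average roughly two to four cells, I'd get only 75 to 150 per mm². Neither replicate chips nor antibody-free controls correct that bias. My counts will therefore come out well below 300. I'll report spots per mm², and convert to cells only after measuring mean cells per spot on the chip at high magnification.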